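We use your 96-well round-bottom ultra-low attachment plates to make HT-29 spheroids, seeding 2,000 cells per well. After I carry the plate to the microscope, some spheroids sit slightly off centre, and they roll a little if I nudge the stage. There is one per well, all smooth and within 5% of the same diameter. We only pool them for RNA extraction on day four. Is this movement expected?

Yes, this is expected. The coating stops cells from attaching, so each spheroid rests freely in the well and can roll whenever the medium moves. One smooth spheroid per well, with diameters within 5%, means the culture is working well, and gentle rolling won't affect your RNA. If you want centred pictures, carry the plate level and let it sit on the stage for a minute or so.

On day four, the same mobility makes them easy to collect but also easy to aspirate by accident. Transfer them with their medium using a wide-bore tip, let them settle in the tube or spin briefly at about 200 g, and remove the supernatant by pipette. Rinse once with cold PBS, add lysis buffer promptly, and vortex or pipette until no fragments remain, since compact HT-29 spheroids take more disrupting than a monolayer.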